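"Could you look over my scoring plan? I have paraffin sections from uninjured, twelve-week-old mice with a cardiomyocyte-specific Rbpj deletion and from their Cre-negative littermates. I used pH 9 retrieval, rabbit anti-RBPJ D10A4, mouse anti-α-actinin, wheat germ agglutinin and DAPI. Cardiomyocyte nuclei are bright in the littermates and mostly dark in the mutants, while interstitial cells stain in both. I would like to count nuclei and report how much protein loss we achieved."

Go ahead and count. Dark nuclei can mislead when resting heart is stained with clone T6709, which seems to follow Notch activation and barely labels even normal myocardium. You used D10A4, which detects total RBPJ, and your littermates and interstitial cells show that it worked. Score cardiomyocyte nuclei blind to genotype, then report loss as 1 − (mutant positive fraction ÷ littermate positive fraction). Experience with these clones differs among labs, so check for positive interstitial cells in each section as you score it.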